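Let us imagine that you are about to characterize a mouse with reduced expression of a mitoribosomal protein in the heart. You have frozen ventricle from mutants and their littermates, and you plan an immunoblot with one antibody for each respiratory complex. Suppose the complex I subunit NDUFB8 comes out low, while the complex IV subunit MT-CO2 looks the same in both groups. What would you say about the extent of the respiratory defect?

You could say that a complex I subunit is reduced. Complex IV would still be an open question.

I know that sounds overcautious. MT-CO2 is encoded in mitochondrial DNA and made by mitoribosomes, so it seems the perfect witness. But consider human skin fibroblasts with partial loss of MRPL42. Their MT-CO2 band looks normal, and yet their complex IV is deficient. Its activity is low, and so are nuclear-encoded COX4 and many other subunits. If you judge those cells by NDUFB8 and MT-CO2, you diagnose an isolated complex I defect, and you may start doubting that the ribosome is responsible at all.

How often that happens in heart, or with other genes, isn't established, and we can't assume COX4 is the more sensitive marker in your mouse. What holds in any tissue is that a band on a denaturing gel does not demonstrate an assembled, active enzyme.

So here is what you do. First, divide the tissue before adding denaturing buffer, keeping some for enzyme work. Second, blot MT-CO2 and COX4 from the same lysates. Give COX4 its own membrane or channel, because it runs close to NDUFB8. Third, use a dilution series to choose loads in the linear range. Fourth, normalize each band to total protein. You will see COX4 sold as a loading control, but here it is one of your outcomes. Fifth, divide the mutant value by the littermate value for each subunit. If MT-CO2 holds steady and COX4 drops, your first blot was missing a loss.

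Sixth, and this carries the most weight, measure complex IV activity in the tissue you saved, for example by following the oxidation of reduced cytochrome c. Do that even if both bands look normal. If activity is down, you call these hearts complex IV deficient.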